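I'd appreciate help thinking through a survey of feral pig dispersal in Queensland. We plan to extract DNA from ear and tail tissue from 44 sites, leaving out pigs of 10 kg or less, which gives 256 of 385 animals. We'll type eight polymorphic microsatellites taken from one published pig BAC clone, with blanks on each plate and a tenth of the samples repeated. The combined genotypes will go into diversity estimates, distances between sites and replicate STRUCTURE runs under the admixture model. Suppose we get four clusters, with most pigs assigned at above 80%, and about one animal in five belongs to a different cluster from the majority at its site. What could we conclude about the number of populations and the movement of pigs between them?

Going through your materials in order, the ear and tail tissue should give the same genotype. Cutting tools can carry DNA between pigs, and storage or extraction residues can cause allele dropout. Those errors would have to be common to reassign one pig in five, however, and extra peaks, blanks and repeats should expose trouble on that scale.

The BAC clone does something besides supplying markers: it fixes where they lie. One clone holds a single stretch of genome, typically 100 to 200 kb. At roughly one centimorgan per megabase, your outermost markers would recombine in only about one or two meioses per thousand. All eight will therefore pass through families essentially as one block.

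STRUCTURE's admixture model treats loci as independent within populations and builds clusters to explain associations between alleles. Your alleles will be associated simply because they share a chromosome segment, especially in feral pigs descended from limited founders. The program can therefore sort common haplotypes into convincing clusters even within one freely breeding population. Assignments above 80% would reflect the same evidence being counted repeatedly, and a pig that differs from its neighbours may just carry a locally less common haplotype. Blanks, repeated genotypes and replicate runs would all look fine.

You could not conclude that there are four populations or that a fifth of the pigs are migrants. The clusters most likely represent haplotype families at one genomic region, and your diversity estimates and site distances would also describe only that region. Before genotyping, map the primers to the pig reference genome to confirm their positions. If they do come from one insert, keep one marker and add roughly 15 to 20 unlinked microsatellites across the chromosomes, or use a genome-wide SNP panel. The same DNA extracts will serve.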